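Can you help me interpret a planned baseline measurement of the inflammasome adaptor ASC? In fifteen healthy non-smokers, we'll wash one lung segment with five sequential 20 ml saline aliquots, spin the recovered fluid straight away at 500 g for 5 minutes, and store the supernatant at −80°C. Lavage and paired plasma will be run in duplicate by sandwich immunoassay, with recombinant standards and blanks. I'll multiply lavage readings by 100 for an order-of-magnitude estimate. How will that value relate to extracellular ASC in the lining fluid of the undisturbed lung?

I start with the saline, because it is potassium-free and potassium efflux can trigger inflammasome assembly and ASC release. But healthy, largely unprimed macrophages should tolerate minutes in isotonic saline, and a prompt 500 g spin removes them gently before freezing could lyse them. To spoil an order-of-magnitude estimate, handling would have to release several times the ASC already outside cells. That seems unlikely here.

Next I consider what the tubing, spin and freezer might remove. Dilute protein can stick to plastic, and ASC can aggregate, but lavage contains albumin and surfactant that compete for surfaces. Soluble ASC and most free micron-sized specks should survive such a light spin in the supernatant. Specks may read poorly against recombinant standards, though I wouldn't expect them to dominate in healthy lungs. With low-binding tubes and one thaw, I expect modest losses, well short of tenfold.

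Then there is saline's effect as a diluent. Lining fluid typically makes up roughly 1% of the return from a lavage this size. Recovery and dwell time could shift that by roughly two- or threefold, which matters for ranking individuals but fits your stated precision.

I would therefore take the reading multiplied by 100 as a reasonable order-of-magnitude estimate of extracellular immunoreactive ASC in the sampled lining fluid, provided the raw reading exceeds the assay's quantification limit. A tenfold or greater excess over plasma would probably reflect real local enrichment, whereas a twofold difference would fall within the dilution uncertainty.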